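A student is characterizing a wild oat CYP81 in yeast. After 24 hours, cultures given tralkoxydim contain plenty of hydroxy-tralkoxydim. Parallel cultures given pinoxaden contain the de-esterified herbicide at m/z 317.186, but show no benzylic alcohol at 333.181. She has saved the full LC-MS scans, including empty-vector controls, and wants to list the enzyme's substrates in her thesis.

1. Which pinoxaden product should she look for first?

She should extract the carboxylic acid at 317.186 + 29.974 = 347.160, compare it with empty vector and verify its fragments.

2. Why might an active enzyme leave no alcohol?

Alcohol and aldehyde interconvert, but effectively irreversible acid formation can drain both during long incubations, despite yeast's reductases.

3. If no oxidation product appears, does the tralkoxydim result justify excluding pinoxaden?

No. Cells can oxidize one herbicide yet miss activity toward another. She must also test microsomes, because either assay can miss what the other detects.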